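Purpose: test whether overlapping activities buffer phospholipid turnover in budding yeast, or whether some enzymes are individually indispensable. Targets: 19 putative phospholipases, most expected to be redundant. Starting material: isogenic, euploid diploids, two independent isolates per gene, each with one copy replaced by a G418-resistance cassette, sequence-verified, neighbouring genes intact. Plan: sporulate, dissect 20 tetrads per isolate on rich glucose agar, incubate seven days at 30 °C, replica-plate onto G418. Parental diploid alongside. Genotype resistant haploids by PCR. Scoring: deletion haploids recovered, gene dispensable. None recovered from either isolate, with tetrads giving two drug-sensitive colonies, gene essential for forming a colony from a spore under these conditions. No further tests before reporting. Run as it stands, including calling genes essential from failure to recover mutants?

The essential calls rest on an absence, so I need to know what else could make deletion spores go missing while their sisters grow.

Poor sporulation or rough dissection would not select against the cassette, and the parental diploid shows baseline viability. Two isolates give 40 tetrads and about 80 deletion spores per gene, so chance loss of them all is negligible when their sensitive sisters survive.

Could a second mutation do it? An unlinked recessive lethal would give two survivors per tetrad, but about half would be resistant, which fails my criterion. It would have to be tightly linked and present in both independent isolates. One inherited from the parent would show up in the parental dissection. Verified replacements, intact neighbours and euploidy deal with the likely construction faults.

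Could I miss living mutants? Spores grow without drug first, so G418 cannot interfere with germination. If the cassette were poorly expressed, I would see three or four sensitive colonies per tetrad instead of two. Seven days is generous for slow growers, and PCR checks that resistant survivors carry the deletion.

A deletion spore does have to germinate, and a phospholipase might be needed for that but not for later division. However, my call is only that the gene is essential for forming a colony from a spore under these conditions, which holds either way. Conversely, protein inherited from the diploid might support a few divisions, but would be diluted roughly a millionfold in a visible colony.

Viable single deletions will not prove redundancy, but I am scoring them only as dispensable, and that answers whether any enzyme is individually required. None of these possibilities undermines the calls as worded. I will run it as it stands, including calling genes essential under the stated definition.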